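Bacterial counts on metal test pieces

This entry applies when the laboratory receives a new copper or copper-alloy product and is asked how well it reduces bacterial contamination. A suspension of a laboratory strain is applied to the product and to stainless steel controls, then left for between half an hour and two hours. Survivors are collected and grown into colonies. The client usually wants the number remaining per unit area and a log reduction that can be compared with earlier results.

1. Sample both metals by both contact plate and swab, using separate, equal areas. Agreement on steel does not validate swabs on copper, where contact counts can be 100–1,000 times higher. Injured cells probably recover on gel but fail to survive swabbing and elution.
2. Match exposure time, medium and incubation, so that only collection differs.
3. Plate the entire eluate, because copper swabs often yield almost nothing. Log zeros as below detection and the resulting gaps as lower bounds.
4. Work out G = mean log10(contact count) − mean log10(swab count) for each metal. Steel shows ordinary collection losses, so G(copper) − G(steel) isolates copper's contribution. If G is large on steel, check your technique.
5. Divide one extra swab's liquid between the contact medium and ordinary agar. Similar counts argue against a medium effect.
6. State efficacy as mean log10(steel count) − mean log10(copper count), naming the method. Never pool methods, since contact sampling makes copper look less effective.
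7. Repeat for every product. Published evidence is narrow, and spores, copper-tolerant organisms or fresh deposits may show smaller gaps.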